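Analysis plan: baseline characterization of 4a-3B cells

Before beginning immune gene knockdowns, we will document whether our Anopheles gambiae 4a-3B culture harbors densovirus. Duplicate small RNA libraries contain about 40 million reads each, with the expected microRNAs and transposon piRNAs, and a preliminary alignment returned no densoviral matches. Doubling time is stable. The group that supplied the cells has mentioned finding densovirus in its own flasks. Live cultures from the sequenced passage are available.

The telling detail is that another stock of this line is reportedly infected, while ours has been examined only through its small RNAs. Infected stocks of one line can range from abundant densoviral small RNAs to essentially none. Host reads validate library preparation without showing that this virus would appear, and stable growth is compatible with infection. The evidence for complete misses is slim and gives no frequency, so we will settle the matter in our own cells. We will not sequence further, since depth cannot reveal RNAs that are never produced.

1. Direct testing of our stock will determine its status. We will harvest total RNA and DNA, treating the supplier's report as grounds for suspicion only.

2. RT-PCR on random-primed cDNA will target two densoviral regions and a host ribosomal protein transcript. Every run will include a positive template, a water blank and reactions without reverse transcriptase.

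3. Untreated, DNase-treated and RNase-treated RNA will be run in parallel, because the viral DNA genome can contaminate RNA preparations. Products that persist after DNase and appear only with reverse transcriptase will count as transcripts. Those that persist after RNase will count as DNA and be checked by PCR on the DNA extract.

4. Any viral reads in the final alignment will be displayed by coordinate and strand, in separate 18–23 nt and 24–32 nt panels. A 21-nt peak on both strands would suggest processing of double-stranded viral RNA. Localized, mainly antisense piRNAs could instead derive from an integrated fragment.

5. The two amplicons must agree before we make a call. Because integrated sequence also amplifies, any suspicion of it will prompt assays outside the piRNA-producing segment.

6. Infection status and small RNA response will occupy separate fields. The provisional record is "undetermined; no viral small RNAs detected." A confirmed positive PCR will change the status to infected even if the libraries remain empty. Only a negative direct test with valid controls will change it to "virus not detected."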